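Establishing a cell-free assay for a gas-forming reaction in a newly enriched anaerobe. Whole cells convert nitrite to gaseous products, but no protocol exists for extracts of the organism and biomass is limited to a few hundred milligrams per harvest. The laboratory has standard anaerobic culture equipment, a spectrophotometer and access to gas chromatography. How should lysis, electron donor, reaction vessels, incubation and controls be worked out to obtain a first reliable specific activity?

Start with uncleared lysate, benchmarked against whole cells.

1. Sonicate 200 mg of cells, cold and anoxic, in 1 mL of 50 mM HEPES, pH 7.2. Bead-beat if microscopy shows poor breakage.
2. Compare 5 mM ascorbate (1 mM if blanks consume nitrite) plus 0.1 mM PMS, reduced methyl viologen, and NADH.
3. Use helium-flushed 20 mL crimped vials containing 0.5 mL, with 0.2 to 0.5 mg protein. The large headspace dilutes inhibitory NO.
4. Start with 0.5 mM nitrite at growth temperature. Compare standing and shaken vials, since shaking can lower activity in anammox extracts, though yours may differ. Measure nitrite, N₂O and N₂ repeatedly over an hour, longer if slow. Routine GC misses NO, and air leaks may necessitate ¹⁵N-nitrite with GC-MS.
5. Include boiled, extract-free, donor-free and nitrite-free controls.
6. Report blank-corrected nmol/min/mg, including dissolved gas, once rates are linear with time and protein.

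If only whole cells work, try gentler lysis and more concentrated extract.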